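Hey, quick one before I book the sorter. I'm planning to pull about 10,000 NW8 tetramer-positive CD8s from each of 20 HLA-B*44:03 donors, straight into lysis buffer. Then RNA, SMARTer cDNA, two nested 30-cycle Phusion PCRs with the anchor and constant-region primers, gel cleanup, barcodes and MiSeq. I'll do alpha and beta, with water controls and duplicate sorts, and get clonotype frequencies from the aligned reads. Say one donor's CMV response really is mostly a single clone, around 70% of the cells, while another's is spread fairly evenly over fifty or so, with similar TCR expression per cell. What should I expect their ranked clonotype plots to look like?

Following the receptors from cell to read, the first losses come at sorting, RNA recovery and template switching. Only a fraction of transcripts become anchored cDNA, but you start with about 200 cells per clone in the diverse donor, each carrying multiple TCR transcripts. Even if only a tenth of those cells were represented, sampling noise would be roughly 20–25% per clone, so you shouldn't lose many.

Next, PCR, gel cleanup and sequencing could favour some receptors. To turn a 2% clone into a 70% one, though, you'd need about a hundredfold advantage over the rest. Your anchor and constant-region primers are shared across clones, avoiding the main bias of multiplex V primers, and the amplicons are similar in length, so a reasonably generous gel cut keeps them together. Sixty cycles sounds like a lot, but the reactions will plateau before completing that many doublings. Roughly two- or threefold distortions are plausible, which would shuffle neighbouring ranks without creating a dominant clone.

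Finally, some molecules turn into apparent new clonotypes through polymerase errors, sequencing errors or chimeras, and a few stray cells come through the gate. These mostly add a tail of very rare sequences. Error clustering will remove much of it, and your duplicate sorts and water controls will help identify the rest.

You should see clearly different plots. The first donor will have one beta clonotype at roughly 70% of reads, followed by a steep drop. The second will have a broad, gently sloping shoulder of about fifty clonotypes averaging 2%, with the highest perhaps around 4–6%, before falling into the rare tail. Alpha should look similar, although a clone expressing two alpha transcripts can split its share between two bars, so filter out nonproductive sequences and use beta as the cleaner guide. I'd go ahead and book the sorter.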